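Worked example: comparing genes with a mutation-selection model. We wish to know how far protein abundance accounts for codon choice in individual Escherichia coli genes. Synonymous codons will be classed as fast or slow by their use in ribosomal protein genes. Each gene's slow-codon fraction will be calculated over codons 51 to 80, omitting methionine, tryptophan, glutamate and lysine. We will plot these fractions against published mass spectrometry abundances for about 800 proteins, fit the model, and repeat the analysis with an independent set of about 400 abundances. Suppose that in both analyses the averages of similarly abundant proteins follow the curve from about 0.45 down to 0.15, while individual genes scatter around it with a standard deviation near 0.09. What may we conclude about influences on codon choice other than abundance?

The tempting inference is that abundance sets the trend and that the scatter measures other influences on each gene. If this proved wrong despite agreement between the two analyses, the fault would lie in something they share. Both calculate the fraction from the same short window, and new abundance measurements leave a gene's codons unchanged.

That window holds 30 codons, or roughly 25 after the four amino acids are omitted. A mutation-selection model specifies the probability, p, that each site carries a slow codon. Even genes obeying it perfectly will therefore scatter, with a binomial standard deviation of about √[p(1 − p)/25]. This is 0.10 at p = 0.45, 0.09 at p = 0.30 and 0.07 at p = 0.15. To leave a clear gene-specific signal, chance variation would have to be well below the observed 0.09. Here it is large enough to account for essentially all of it.

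Other influences could still be hidden. An independent effect with a standard deviation of 0.03 would raise the total only from 0.090 to about 0.095, a difference comparable to the uncertainty in this rough calculation.

The averages thus support a relationship between abundance and codon choice, but the scatter provides no evidence of other influences, nor does it show that they are absent. To look for them, the fractions should be recalculated over most of each gene, where 250 eligible codons would reduce chance scatter to about 0.03. The residuals should then be compared with simulations using each gene's length and amino acid composition. Only variance beyond that expectation, after allowing for error in the abundances, calls for another explanation.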